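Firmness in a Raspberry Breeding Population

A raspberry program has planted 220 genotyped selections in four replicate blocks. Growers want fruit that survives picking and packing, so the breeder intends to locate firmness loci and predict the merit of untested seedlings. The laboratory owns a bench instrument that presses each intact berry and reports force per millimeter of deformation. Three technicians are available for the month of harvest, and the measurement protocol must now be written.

Have the technicians score skin strength and flesh firmness separately by hand, each from 1 to 9, and make these the primary traits. Train them together, using a thumb rub for skin (very fragile to very strong) and a gentle squeeze for flesh (very soft to very firm). Compression can capture much less genetic signal, possibly because it mixes both tissues with size and turgor.

Start with three ripe berries per plot, assessed on picking day, and take instrument readings before handling. For each trait, fit genotype as fixed and picking date and assessor as random. Carry forward the adjusted means, weighted by replication.

Compare methods by H² = Vg/(Vg + Ve/r), where Vg and Ve are the genotypic and residual variances and r counts replicates. Also correlate genomic predictions with held-out means across about 100 random 80:20 splits. Retire hand scoring only if the instrument does at least as well on both tests, however well the methods correlate.

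Support for this practice is limited and comes from strawberry, so let these checks decide for raspberry.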